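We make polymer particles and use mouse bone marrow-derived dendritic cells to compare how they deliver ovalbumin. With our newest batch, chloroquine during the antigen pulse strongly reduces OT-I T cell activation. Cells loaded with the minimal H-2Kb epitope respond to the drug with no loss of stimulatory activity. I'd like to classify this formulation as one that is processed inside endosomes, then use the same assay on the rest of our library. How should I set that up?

An OT-I signal arises when a dendritic cell takes up antigen, cuts out the epitope and displays it on H-2Kb. Losing either processed peptide or H-2Kb can weaken that signal. A generous dose of synthetic epitope may saturate T cells even on cells with less H-2Kb, so both explanations fit your pattern. Chloroquine can lower HLA-A2 on human dendritic cells, although the evidence is slim and may not carry over to mice.

Build the screen around a direct check:

1. Stain H-2Kb after each inhibitor, with matching dose, timing and stimulation. For each culture, calculate (drug signal − background) / (vehicle signal − background).
2. Lower the control epitope dose until it stimulates as much as the particles do, and retest the drugs there.
3. Wherever H-2Kb drops, record "drug-sensitive, processing and MHC-I effects unresolved."
4. Classify formulations using epoxomicin, MG132 and a cathepsin S inhibitor at doses that maintain H-2Kb and viability. Follow up sensitivity to both proteasome drugs with a cytosolic export assay.
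5. Give each formulation two entries, one without LPS and one with 100 ng/ml added simultaneously, because TLR4 engagement may shift it toward proteasomal processing.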